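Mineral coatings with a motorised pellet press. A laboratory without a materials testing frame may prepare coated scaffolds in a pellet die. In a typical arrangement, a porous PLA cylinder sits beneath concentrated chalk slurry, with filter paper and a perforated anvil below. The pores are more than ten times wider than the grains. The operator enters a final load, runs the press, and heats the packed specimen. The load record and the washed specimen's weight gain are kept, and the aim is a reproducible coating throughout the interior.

The customary approach is to build the load gradually, as for a pellet, but this can reach full load with the pores largely unfilled. Water probably drains through the paper during the ramp, leaving slurry too viscous to move into even generous openings.

Specify ram speed as well as load. Establish a force below yield on a spare cylinder, select displacement control, and travel at 100–200 mm/min until that force is reached. A few millimetres should take seconds. Disable any slow final approach, and manage overshoot by lowering the cut-off during practice runs. A press limited to a few millimetres per minute is poorly suited to the job.

Afterwards, heat the specimen in its supporting powder to just above its melting peak, then cool, sonicate and dry it. Divide the weight gain by the final weight, and inspect a cut face.

Support for this speed range is limited, and dies drain differently. Calibrate each die by increasing speed, with load and heating unchanged, until weight gain no longer improves.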